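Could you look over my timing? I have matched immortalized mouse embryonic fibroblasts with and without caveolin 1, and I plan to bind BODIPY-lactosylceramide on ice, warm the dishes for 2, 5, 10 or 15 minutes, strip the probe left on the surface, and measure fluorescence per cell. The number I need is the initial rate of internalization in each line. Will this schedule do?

You are after an initial rate, and that makes a short pulse the right choice. Brief labeling can mislead when the question is where added glycosphingolipid eventually goes. In certain immortalized mouse fibroblasts, caveolin 1 knockouts look normal at 15 minutes but collect the lipid in late endosomes or lysosomes over hours. Labs disagree about that effect, so someone studying it should test their own lines with a 3-hour load and a 1-hour chase. For your purpose, such a long incubation would mix entry with sorting and retention.

Keep one dish of each line on ice without stripping to measure surface binding. Strip a second cold dish to find the background that your wash leaves behind. Subtract that background from each warmed sample, divide by the bound signal, and plot the result against time. Fit the slope over the early, straight part of the curve, dropping the last point if the curve has begun to flatten.

Go ahead with your four time points, and compare the slopes across independent experiments.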